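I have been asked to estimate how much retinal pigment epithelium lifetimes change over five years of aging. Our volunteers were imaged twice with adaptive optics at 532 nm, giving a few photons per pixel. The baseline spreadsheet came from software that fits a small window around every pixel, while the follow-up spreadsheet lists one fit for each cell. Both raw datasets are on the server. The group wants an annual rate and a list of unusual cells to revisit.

I cannot simply subtract these spreadsheets. In dim retinal recordings, pooling a cell's photons before fitting tends to give longer lifetimes than pixel windows, possibly because pooling reveals the sparsely sampled slow tail. Aging also lengthens lifetimes, so I could mistake a software change for biology. Reduced χ² near 1 would not protect me.

I will reprocess both visits identically.

1. I will segment the clearest channel, smoothing only the segmentation image, then align dimmer channels by vessels and fluorescence patterns and reuse the mask.
2. I will sum each cell's raw histograms, dropping one-pixel borders and incomplete cells.
3. For cells with at least 300 photons, I will fit two exponentials by maximum likelihood and calculate τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.
4. I will divide each volunteer's change in average τm by the elapsed years, basing uncertainty on variation between people.
5. I will pick unusual cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the histogram and ω is 2π times the laser repetition rate. Individual fit components repeat too poorly for this, even after pooling.

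The evidence for the offset is thin and other labs' results are mixed, so I need paired differences from running both methods on our own recordings. I will also randomly thin cell histograms to window-level counts, which should lower τm if photon shortage is responsible. A Bayesian refit will show whether the estimator matters.

Before sending the cell list, I will compare forward and backward scans. Shifting the mask one pixel should preserve cell values, while rotating it 90° should destroy agreement.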